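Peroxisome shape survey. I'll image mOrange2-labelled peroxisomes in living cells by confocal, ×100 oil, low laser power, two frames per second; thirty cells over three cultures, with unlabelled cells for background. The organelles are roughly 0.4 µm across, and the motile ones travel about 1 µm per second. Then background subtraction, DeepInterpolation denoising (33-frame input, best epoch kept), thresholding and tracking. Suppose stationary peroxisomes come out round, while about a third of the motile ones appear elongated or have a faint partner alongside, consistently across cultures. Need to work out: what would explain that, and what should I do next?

At 1 µm per second and two frames per second, a motile peroxisome moves about 0.5 µm between frames, which is more than its own diameter. Its images in consecutive frames barely overlap.

That matters because DeepInterpolation predicts each frame from its neighbours while leaving out the frame itself. The 33-frame window spans about 16 s. For a stationary organelle, all the neighbours agree and the prediction is round. For one that starts, stops or turns, the position is uncertain, and the network can spread intensity across several likely places. Thresholding then turns this into an elongated object or a faint partner. The expected scale, roughly 0.5–1 µm along the track, is quite enough to change the shape class.

Agreement across cultures doesn't help, since all pass through the same processing. Unlabelled cells contain no moving fluorescent objects to reveal the error, and the best epoch can still make it.

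Real peroxisomes do elongate, divide and get pulled out by motors, so biology remains possible. Ordinary scan blur should be small, because a point scanner crosses one organelle in roughly tens of milliseconds or less, during which it moves only tens of nanometres.

The raw frames can separate these explanations. A real tail or partner should be present in the same raw frame, whereas a ghost will tend to sit where the organelle was just before or after. If single frames are too noisy, I can align raw crops on the moving organelle and average them. Simulated round spots with matching speeds, pauses and noise will show what the pipeline invents.

The likeliest explanation is a denoising artefact, so I won't report these as shape changes or fission. I'll check the raw frames and simulation first, then re-image at roughly 10–20 frames per second or use single-frame denoising, and count only shapes that the raw data support.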